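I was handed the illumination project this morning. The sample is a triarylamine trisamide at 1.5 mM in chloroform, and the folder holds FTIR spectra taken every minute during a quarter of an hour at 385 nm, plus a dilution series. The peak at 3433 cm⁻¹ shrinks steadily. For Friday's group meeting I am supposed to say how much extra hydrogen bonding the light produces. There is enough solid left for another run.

I should present the illuminated value as a ceiling and leave open whether bonding rose at all. Light oxidises some of this compound in chloroform, and each radical cation can disturb several molecules' spectra, apparently through mixed-valence association. That drains the free N–H peak far beyond the radical fraction, so I cannot simply subtract it.

The dilute limit gives me ε, the integrated absorptivity of neutral monomer. From peak area A, total concentration c and path ℓ, I will get α = 1 − A/(cℓε). My slide will read "X% before, at most Y% after, with R% radicals."

I need a rerun with an equally aged dark sample at the same temperature, and EPR against TEMPO for R. If N–H loss keeps pace with the radicals, 1566 cm⁻¹ and 820 nm, oxidation could explain it. That also tests the assignments, which have limited support. Broad absorption around 3200 cm⁻¹ will not count as bonding. I will claim assembly only if 3290 and 1655 cm⁻¹ grow beyond the dark sample and prompt scattering agrees.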